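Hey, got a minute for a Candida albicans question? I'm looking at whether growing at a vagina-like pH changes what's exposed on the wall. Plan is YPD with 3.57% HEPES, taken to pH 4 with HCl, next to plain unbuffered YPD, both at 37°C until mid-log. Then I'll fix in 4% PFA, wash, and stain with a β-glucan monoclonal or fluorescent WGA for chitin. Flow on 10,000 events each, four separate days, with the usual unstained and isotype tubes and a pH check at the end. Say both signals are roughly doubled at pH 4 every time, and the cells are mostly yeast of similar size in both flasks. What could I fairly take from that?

The fluorescence reflects how much antibody or WGA can reach its target on each cell. If exposure were unchanged, the two flasks should give similar signals unless cell size, shape or nonspecific binding differed. Doubling surface area would require cells roughly 40% wider, which the similar yeast morphology argues against. The unstained and isotype tubes cover autofluorescence and antibody stickiness, while fixation and washing remove any direct effect of medium pH on binding.

One possible concern is that the response is peculiar to HCl. Once diluted, however, that acid supplies only protons and chloride, roughly a few tens of millimolar here. That is an ordinary physiological chloride level and is very unlikely to double wall exposure. Nor is pH 4 at 37°C harsh enough to hydrolyse the wall appreciably. HCl is actually a clean way to test external pH, because lactic and acetic acids add their own metabolic and weak-acid effects. Lactate can itself influence β-glucan masking, so the size of the response in vaginal fluid could differ, but that does not undermine the result for acidity.

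The other difference between the flasks is about 150 mM HEPES. This is a mild osmotic load for Candida and a much less likely cause of the doubling than a roughly hundredfold difference in proton concentration. Its buffering at pH 4 is modest, but the final pH check shows whether the contrast held.

The fair conclusion is that growth in YPD at a vagina-like pH reproducibly increases accessible β-glucan and chitin, giving about twice the probe binding per cell, with acidity the likeliest cause. That supports altered wall exposure, without establishing that total polymer content doubled or that the same fold change occurs in the body.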